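**When does "bound" include things that are not bound?**

X-ray scattering can count the metal in peptide clumps formed in excess metal salt. Assigning it all to the peptide can greatly exaggerate the ions held per molecule, probably because salt also collects in the clumps. Subtracting a matching salt solution does not fix this.

Infrared spectroscopists estimate hydrogen bonding from the fading of a band belonging to unbonded amide groups. When light partly oxidises certain amides, the resulting radicals fade that band too, probably by associating with many neutral neighbours, and bonding is overstated.

Each calculation gives one contributor the credit for a shared signal.

**Apply it**

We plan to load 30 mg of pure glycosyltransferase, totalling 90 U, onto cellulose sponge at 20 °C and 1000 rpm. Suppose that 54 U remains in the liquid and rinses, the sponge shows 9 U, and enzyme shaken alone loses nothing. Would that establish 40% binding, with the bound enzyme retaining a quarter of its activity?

Binding is again inferred from a quantity that other processes can change, so their share will be added to it.

| Case | Total | Credited to | Other contributor |
|---|---|---|---|
| Peptide | Metal signal | Bound ions | Probably salt |
| Amide | Band loss | Hydrogen bonds | Oxidation |
| Enzyme | Activity loss | Immobilization | Inactivation in solution |

Thus 40% is only a ceiling on yield, and 25% a floor on effectiveness. The sponge may hold less enzyme, in better condition, than it seems to.

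**What to learn and do**

Agitation with the carrier can inactivate unbound enzyme although the carrier-free control is fully stable. In this system, that can roughly double apparent yield and halve apparent effectiveness.

Measure protein in the liquid and rinses against a blank of buffer shaken with sponge. Confirm that nothing has precipitated, then subtract from the measured starting protein to obtain bound mass. Divide that mass by 30 mg for yield. For effectiveness, divide 9 U by (bound mass × 3 U/mg).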